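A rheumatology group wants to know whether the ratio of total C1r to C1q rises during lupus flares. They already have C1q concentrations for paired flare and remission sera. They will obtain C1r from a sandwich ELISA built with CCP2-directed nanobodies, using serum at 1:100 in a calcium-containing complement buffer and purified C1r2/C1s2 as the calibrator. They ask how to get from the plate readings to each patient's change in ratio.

Begin with what produces the numerator. Let T be total C1r, f the fraction assembled into C1, and a the relative detectability of that fraction. The assay reports approximately

M = T × [(1 − f) + af].

Normally f is near one, and a may be near zero because C1 probably shields the CCP2 epitopes. Tight binding to tetramer, which lacks C1q, does not exclude this. If a flare lowers C1q and therefore f, M could rise with no change in T, distorting the comparison.

To make M approach T, drive f toward zero by chelating calcium, since dilution alone is unreliable. Prepare sera at 1:100 and beyond, along with calibrators, in PBS containing 5 mM EDTA, 0.5% BSA and 0.05% Tween-20. Count 0.52 of the tetramer mass as C1r, and capture for two hours at 37 °C.

Full recovery has not been established, so verify in both flare and remission sera that the signal plateaus with increasing EDTA and that corrected dilutions agree. Then divide dilution-corrected C1r by C1q, and divide each patient's flare ratio by the remission ratio.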